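Cell biologists naturally assume that whatever a "kinase-dead" enzyme restores needs no catalysis. However, the K78I mutant of LKB1 can restore gene expression in tumour cells lacking the enzyme, probably because its remaining activity is enough.

Similarly, a potent enzyme can inhibit yeast growth with its gene switched off, and its disabled mutant can do so when switched on. Probably both switch and mutation leak. In each case, "reduced" has probably been mistaken for "absent".

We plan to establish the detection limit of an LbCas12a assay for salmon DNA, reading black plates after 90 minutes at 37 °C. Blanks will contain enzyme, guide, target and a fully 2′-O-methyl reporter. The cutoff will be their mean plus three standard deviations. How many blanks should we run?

Before counting, match the unverified zeros.

| Case | Supposed zero | Likely magnifier |
|---|---|---|
| LKB1 | Mutant | Sensitive response |
| Yeast | Repressed gene | Potent enzyme |
| Assay | Modified reporter | Prolonged turnover |

Any cleavage inflates the cutoff and understates sensitivity, however many blanks we average.

Activated LbCas12a can cut reporters made entirely with 2′-O-methyl or phosphorothioate. Locked nucleic acid (LNA) can protect completely, but only at every position, as partial substitution slows or steers cleavage. Reports are mixed, so first compare your blank, full LNA and plain DNA at 200 nM, with and without target, beyond 90 minutes. Require no target-dependent rise and no gel fragments, then choose replicate numbers from the passing blank's scatter.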